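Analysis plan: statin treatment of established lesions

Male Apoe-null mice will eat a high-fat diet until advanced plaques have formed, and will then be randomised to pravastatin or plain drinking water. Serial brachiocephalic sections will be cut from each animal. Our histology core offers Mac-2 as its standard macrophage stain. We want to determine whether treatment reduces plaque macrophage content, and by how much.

The primary outcome will be CD68-positive cells per plaque cross section. The fraction of those cells that also stain for Mac-2 will be a separate outcome.

Mac-2 alone is unsuitable because it misses most CD68-positive cells in advanced mouse plaques, and pravastatin shrinks the missed population. It would thus detect a larger share of cells in the treated arm, so a reduction could look smaller, disappear or read as an increase.

We will co-stain three to five sections per mouse for CD68, Mac-2 and nuclei, alongside matched IgG controls. Cells will be counted over the entire plaque. Each mouse will contribute one value per outcome, and both outcomes will be reported for each arm and compared.

Because smooth muscle cells can acquire CD68, we will also examine its overlap with smooth muscle actin. An absence of overlap will not exclude that origin, as these cells can lose actin. We will therefore state the treatment effect as a difference in CD68-positive cells, without claiming a true macrophage total.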